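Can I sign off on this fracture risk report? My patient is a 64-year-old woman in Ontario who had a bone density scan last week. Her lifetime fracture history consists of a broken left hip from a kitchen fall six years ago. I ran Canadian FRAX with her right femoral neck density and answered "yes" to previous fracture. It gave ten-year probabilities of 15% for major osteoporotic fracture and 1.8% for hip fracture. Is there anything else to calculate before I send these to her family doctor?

Start by checking the number, sites and dates of her fractures, because those decide whether the output can stand. She has had exactly one, at the hip, well over two years ago. For that history, you can report the probabilities as calculated.

The reason to check is that FRAX's yes-or-no question misses some of the risk that persists after certain old fractures. A clinical vertebral fracture, or any two or more qualifying fractures, would call for multiplying major osteoporotic probability by 1.3. Two or more would also call for multiplying hip probability by 1.7. Your patient has neither history. Serious as it is, a lone old hip fracture does not bring the same underestimation, perhaps because age and bone density already reflect the remaining risk in survivors.

So finish the report in the ordinary way.

1. Record the fracture as qualifying. It was clinically diagnosed, followed low trauma, and lies outside the excluded sites, which are the skull, neck, hands, ankles and feet.
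2. Note its date. At six years, it needs none of the separate adjustment used for fractures in the two years before a scan.
3. Proofread your entries, including the Canadian model, the femoral neck value, the other clinical risk factors and the "yes" for previous fracture.
4. Report 15% for major osteoporotic fracture and 1.8% for hip fracture.
5. Compare those same numbers with the usual 20% and 3% thresholds. Both fall below them.
6. State the hip fracture prominently. A previous low-trauma hip fracture is generally grounds for recommending treatment in its own right, whatever the calculated probabilities, so her doctor needs to see it next to the scores.

Once those entries are confirmed, the report is ready to send.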